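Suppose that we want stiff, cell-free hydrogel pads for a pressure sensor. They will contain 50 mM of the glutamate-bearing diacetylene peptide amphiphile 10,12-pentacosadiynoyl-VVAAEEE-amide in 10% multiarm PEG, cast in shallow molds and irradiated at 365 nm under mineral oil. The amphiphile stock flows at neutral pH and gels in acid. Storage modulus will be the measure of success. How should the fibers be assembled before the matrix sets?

Drying under the lamp is the obvious worry, but the oil covering prevents it.

The more consequential choice is how strongly to drive the step that prepares molecules for bonding. Past an optimum, extra drive can favor arrangements that never form the wanted bonds. Certain polymer networks soften at a lower temperature when given surplus short diamine linker, probably because linkers curl into rings instead of bridging chains. Their nitrogen content nevertheless looks right.

For the pads, acid supplies the drive, and a firm gel supplies the false reassurance. Choosing the stiffest starting material would leave us with less polymer and weaker pads. Suppressing this amphiphile's charge lowers polymerization, probably by changing its packing, and acidifying to pH 5 costs roughly half the final stiffness. The free-flowing liquid at pH 7 can already contain long fibers and reacts better.

We therefore dissolve the amphiphile without added salt and bring every component to pH 7 before mixing. We add the cross-linker last, let the matrix set, and irradiate until the modulus levels off, allowing about 45 minutes under an intense lamp. To refine the pH, we compare the polymer absorbance of irradiated 5 mM samples on either side of 7, then confirm the choice by measuring pads before and after exposure.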